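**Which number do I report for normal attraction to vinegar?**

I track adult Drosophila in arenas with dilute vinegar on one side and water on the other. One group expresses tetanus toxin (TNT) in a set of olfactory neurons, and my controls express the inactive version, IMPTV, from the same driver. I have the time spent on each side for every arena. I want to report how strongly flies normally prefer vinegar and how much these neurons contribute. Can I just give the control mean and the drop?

**Best answer**

You need another group. IMPTV cannot cleave synaptobrevin, but expressing it can still weaken a behavior, so your controls may sit between normal and silenced flies.

Cross UAS-TNT to a line carrying your driver's empty landing site. The offspring have no GAL4 to switch the toxin on. Test them alongside both existing genotypes in matched backgrounds, adding driver-only flies to check for GAL4 effects.

Score each arena as (vinegar time − water time)/total time. Call the non-expressing mean B, the IMPTV mean I and the TNT mean T. Report B as normal attraction, then put Tukey confidence intervals on these differences:

- B − T is the whole deficit.
- I − T is the extra loss from blocking synapses, assuming comparable expression.
- B − I is the loss that needs no cleavage.

IMPTV is sometimes harmless, and I can't predict its effect with vinegar. A small B − I with a narrow interval would reassure me, but mere nonsignificance would not. Until then, say that normal attraction is unmeasured and may exceed your IMPTV score.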